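It is easy to assume that a fully repressed T7 promoter contributes nothing to a bacterial circuit. In fact, output settles at a floor that rises with polymerase abundance, possibly because replication briefly displaces the repressor. More generally, an imperfect barrier lets a good deal through when it is challenged often enough.

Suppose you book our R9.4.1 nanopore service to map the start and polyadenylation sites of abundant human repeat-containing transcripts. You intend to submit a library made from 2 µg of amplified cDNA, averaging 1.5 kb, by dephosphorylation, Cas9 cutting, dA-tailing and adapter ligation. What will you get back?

Your barrier is phosphate removal, and every background end challenges it, much as polymerase challenges the repressor. You have twenty times as many ends as a user submitting the same mass of 30 kb DNA. Their 3′ hydroxyls probably still capture adapters, so expect most pores to show adapter and your map to be sparse. Separately, Cas9 stays on one side of its cut, leaving one end of each transcript underrepresented.

Please do not rely on phosphatase alone to inactivate cDNA. Before that step, incubate with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ for two hours at 37 °C, then heat-inactivate and purify. Hardly any pores will then be lost to adapter. For about fourfold more data and better balance between directions, follow cutting with thermolabile protease, typically for 10 minutes at 56 °C, and inactivate it for 15 minutes at 70 °C.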